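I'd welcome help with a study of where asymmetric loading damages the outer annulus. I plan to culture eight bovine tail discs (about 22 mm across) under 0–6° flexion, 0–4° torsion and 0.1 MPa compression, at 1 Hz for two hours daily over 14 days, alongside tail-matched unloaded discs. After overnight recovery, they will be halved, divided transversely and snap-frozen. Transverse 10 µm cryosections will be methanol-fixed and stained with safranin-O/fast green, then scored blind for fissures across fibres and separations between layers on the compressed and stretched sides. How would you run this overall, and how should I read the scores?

The main thing to weigh is that cryosectioning can itself tear annulus and part its layers, so expect some gaps in every disc. To create a false loading effect, though, cutting would have to affect the groups or sides differently. Your tail-matched controls go through the same freezing and cutting, and blind scoring measures that background. It would have to be severe enough to nearly saturate the scores to hide substantial damage, which is unlikely in well-cut sections. Loaded tissue might tear more readily, but that would still reflect weakening caused by loading.

Orientation could bias the side comparison if the blade always entered from the stretched side, but this is easily avoided. Ink the flexion axis before culture, mark the corresponding sides on controls, and balance blade direction across blocks.

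I would run it as planned. Balance tail levels between groups, cut each pair in one session at matched heights, and score several spaced sections within a fixed outer annulus zone. Keep fissures and separations as separate scores, favour defects that persist in neighbouring sections, and exclude folds and regular knife chatter. Then calculate loaded minus control for each side in each pair, and compare those differences between sides. An excess over controls indicates loading-related damage, and a larger excess on one side localises it. Similar scores mean no detectable added damage at the heights sampled. Attribute any effect to the combined regimen, since flexion, torsion and compression were applied together.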